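When does seeing nothing mean that nothing is there? Stain an intact tadpole for RNA, and its notochord, the rod supporting its tail, may stay blank despite containing the transcript. Cut the rod open, and the reagents get in.

Or stir a fungus with a radical meant to amplify its wall's magnetic resonance signal. You may gain nothing until you grind them together, probably because the compact wall keeps the radical away. Both blanks seem to be about access.

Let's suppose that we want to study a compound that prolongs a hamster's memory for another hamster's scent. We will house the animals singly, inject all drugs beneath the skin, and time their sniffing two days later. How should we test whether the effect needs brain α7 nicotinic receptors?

We need a blocker to reach an enclosed target, and an excluded reagent gives a negative whatever lies inside. Our blocker replaces the stain or radical, and the brain's tightly sealed vessels replace the sheath or wall. We risk dismissing receptors that we never blocked.

We can't cut or grind here, so we choose our molecule by measured occupancy. In mice, 10 mg/kg of the standard antagonist, methyllycaconitine, may occupy only about 16% of brain α7 receptors, making a negative inconclusive. NS-6740 can reach about 98%. Laboratories disagree about methyllycaconitine, and hamsters may differ, so measure forebrain radioligand binding for both, in about four animals per dose. Then use whichever nearly saturates the receptors without itself changing sniffing or memory.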